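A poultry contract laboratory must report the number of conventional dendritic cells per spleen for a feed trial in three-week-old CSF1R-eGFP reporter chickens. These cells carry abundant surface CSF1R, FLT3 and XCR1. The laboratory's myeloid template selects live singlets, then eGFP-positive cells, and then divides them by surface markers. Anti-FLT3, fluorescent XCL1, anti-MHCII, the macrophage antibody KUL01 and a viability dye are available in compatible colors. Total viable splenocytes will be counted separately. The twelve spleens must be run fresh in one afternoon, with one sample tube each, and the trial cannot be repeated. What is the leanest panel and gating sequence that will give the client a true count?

The template looks safe because these dendritic cells carry plenty of CSF1R, and the birds report CSF1R. But that treats the transgene as a readout of surface protein. A reporter built from selected regulatory elements need not follow the native gene in every lineage. Dendritic cells could drive the receptor through elements the construct lacks, leaving some dim or negative while macrophages glow brightly.

I do not know that this happens in these birds, and the cells may all be green. If it did happen, though, the plots would still show a tidy dendritic population, with the missing cells discarded one gate earlier. Feed could also alter reporter brightness and masquerade as a change in number. Since an eGFP gate adds nothing essential to identification, I cannot justify that exposure in an unrepeatable trial.

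What is enough without it? FLT3 alone could include progenitors, but high FLT3 together with XCL1 binding should be specific, and both receptors are abundant. Ligand-driven internalization should be slight with ordinary cold staining. MHCII is shared with B cells and macrophages, and demanding high levels could exclude less mature dendritic cells in young birds. Macrophages should fall outside the double-positive gate, so KUL01 adds little.

The multiplication is the other place where a plausible number could be false. Chicken erythrocytes and thrombocytes are nucleated, so a counter may include cells that a tight scatter gate excludes. A density separation between counting and staining would cause a similar mismatch. The fraction and the total must describe the same population.

I would stain each tube with viability dye, anti-FLT3 and fluorescent XCL1. Gate live singlets, then FLT3-high, XCL1-positive cells regardless of eGFP, and multiply their fraction by total viable splenocytes. Take that total from the same suspension, including the same cell types as the flow denominator. Reporter dropout is an unproven risk, but I am confident in a count that does not depend on the reporter.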